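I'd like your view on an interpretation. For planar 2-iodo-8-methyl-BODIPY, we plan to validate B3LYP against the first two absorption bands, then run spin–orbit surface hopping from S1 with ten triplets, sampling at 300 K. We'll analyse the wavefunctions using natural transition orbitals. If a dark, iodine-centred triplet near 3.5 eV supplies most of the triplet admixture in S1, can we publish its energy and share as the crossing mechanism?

The state carrying your mechanism would be one that your validation never touched. When a minor component is mixed in across a gap, its weight varies roughly as the inverse square of that gap. A method that brings it too close will thus inflate the very contribution you want to report.

That triplet would very likely be an nπ* excitation out of iodine's in-plane lone pair. Its strong coupling is real, reaching hundreds of cm⁻¹ or more where the ππ* triplets manage a few. But it is a charge-transfer state, which B3LYP places more than 1 eV too low even while excelling at the bright bands. It probably belongs between 4.5 and 5 eV. You could name the right partner, yet give it the wrong energy and several times its proper weight.

Make the position of that state a condition for accepting the functional. Obtain an ADC(2) reference with roughly ten states of each multiplicity, enlarged as needed to capture the nπ* and lowest C–I σ* excitations. Using the same triple-zeta basis and pseudopotential, test M06-2X and Tamm–Dancoff BHLYP, pairing states by their orbitals, since the root numbers will change. Eliminate anything that seriously underestimates these states. Run the trajectories with the best survivor and enough roots to retain the lone-pair states, and take your mechanism from those.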